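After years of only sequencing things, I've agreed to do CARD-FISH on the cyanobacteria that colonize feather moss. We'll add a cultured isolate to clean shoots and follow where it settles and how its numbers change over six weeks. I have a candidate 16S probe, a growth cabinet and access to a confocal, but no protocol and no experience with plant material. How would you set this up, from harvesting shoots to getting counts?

I'd use intact leaves for location and detached cells for numbers. First check whether phycobilin autofluorescence is enough, as it may be on clean shoots.

1. Check the probe in SILVA TestProbe, order it HRP-labeled, and test 20 to 60% formamide against your isolate and a close nontarget.
2. Grow five inoculated pots and five uninoculated controls with little nitrogen. Sample three shoots each at weeks 0, 1, 2, 4 and 6, separating tips and bases.
3. Fix in 2% formaldehyde overnight at 4°C, rinse, and store in 50% ethanol at minus 20°C.
4. Coat leaves on slides with 0.2% agarose to retain cells.
5. Permeabilize with 10 mg/mL lysozyme for an hour at 37°C, following with achromopeptidase if labeling is patchy.
6. Quench plant peroxidases with 0.15% hydrogen peroxide in methanol for 30 minutes.
7. Hybridize overnight at 35°C with 0.5 ng/µL probe, wash at 37°C, and develop with Alexa 488 tyramide for 20 minutes. Include EUB338, NON338 and no-probe controls.
8. Collect stacks at randomly chosen positions, including leaf bases, and record chlorophyll separately.
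9. Gently sonicate parallel shoots, filter, stain and count cells per milligram of dry moss, checking what stays attached. Treat pots as your replicates.

Pilot everything on freshly spiked shoots first. Permeabilization is the likeliest snag, especially for heterocysts and akinetes. Heterocysts can go blank as their envelope matures and label again with age, so keep sampling, and don't assume later positives are newly formed. This may differ with your isolate and CARD-FISH, so identify them by their thick envelopes in brightfield and score the fraction labeled at each harvest.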